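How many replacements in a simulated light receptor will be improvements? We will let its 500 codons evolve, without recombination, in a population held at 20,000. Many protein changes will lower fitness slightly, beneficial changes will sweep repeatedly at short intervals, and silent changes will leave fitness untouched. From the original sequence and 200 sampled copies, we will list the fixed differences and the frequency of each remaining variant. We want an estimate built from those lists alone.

Fixed replacements have three sources, so write their total as kA = beneficial + neutral + harmful. To isolate the first term, we must subtract both of the others.

Fixed silent changes, kS, provide a neutral clock. Unfixed variants supply a conversion factor, R = PA/(PS + 1), where PA is the number that change the protein and PS is the number that are silent. Taking kS × R as the nonadaptive total gives the McDonald–Kreitman estimate, kA − kS × R.

Everything now rests on which variants enter R. Slightly harmful mutations accumulate at low frequencies and mostly disappear, so we exclude derived alleles below 15%. It is tempting also to exclude those above 75%. However, in linked simulations such as this one, sweeps pull harmful mutations all the way to fixation. The middle window subtracts too little for them, leaving an overestimate.

Retaining the top frequencies reduces that bias, probably because those variants reflect the hitchhiking. The correction need not be complete, and competition among beneficial mutations weakens it. We therefore calculate R from every derived allele present in 30 to 199 of the 200 copies.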